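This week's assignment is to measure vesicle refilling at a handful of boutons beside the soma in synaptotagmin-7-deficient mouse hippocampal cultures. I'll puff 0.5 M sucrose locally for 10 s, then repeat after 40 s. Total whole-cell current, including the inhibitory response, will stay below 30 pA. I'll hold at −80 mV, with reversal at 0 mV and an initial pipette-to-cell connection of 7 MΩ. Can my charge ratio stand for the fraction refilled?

I remember that paired sucrose pulses roughly double the pipette-to-cell resistance in these cultures. That should understate recovery whenever current times resistance consumes an appreciable share of the driving force.

My currents are tiny, though. Even at a doubled 14 MΩ, 30 pA costs only about 0.4 mV out of 80 mV, or half a percent. The error is negligible in both pulses, whatever drives the rise.

I'll subtract the steady current, integrate each response, and report the second charge divided by the first as the fraction refilled.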